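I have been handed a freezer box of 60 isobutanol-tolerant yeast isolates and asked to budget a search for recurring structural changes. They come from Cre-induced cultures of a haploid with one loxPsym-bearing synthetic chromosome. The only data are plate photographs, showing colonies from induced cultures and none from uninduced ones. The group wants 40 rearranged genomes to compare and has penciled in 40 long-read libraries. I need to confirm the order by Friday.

Stress survivors from an induced culture can be mostly unrearranged, even when the uninduced plates are bare. Cre harms many of the cells it acts on, giving escapers an advantage that those plates cannot measure. If only about a third are rearranged, 40 libraries buy me a dozen or so useful genomes, and the whole box falls short. Evidence for that proportion is slim, so I need my own before ordering.

I'll run PCR across loxPsym sites on random isolates, then sequence several negatives, checking coverage and split reads. With p as the PCR-positive share and q as the rearranged share of sequenced negatives, my yield is f = p + (1 − p)q. I need about 40/f isolates, and I'll quote a range alongside the counts.

To fill any gap, I'll reselect using a cassette that Cre flips from Ura+ to Leu+, demanding growth on isobutanol and without leucine simultaneously. That batch should be much richer, but needs its own f, since a flip only records Cre activity. Recurring junctions will still need backcrosses and reconstruction.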